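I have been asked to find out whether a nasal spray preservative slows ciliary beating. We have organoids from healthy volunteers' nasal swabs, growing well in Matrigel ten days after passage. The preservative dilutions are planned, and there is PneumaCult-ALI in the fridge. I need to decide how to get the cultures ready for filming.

A rushed assay could blame the preservative for stillness that was already there. Unlike lung organoids, these mostly expand as solid balls, probably leaving inward-facing cilia no room. I will first open their lumens with four days in growth-factor-free Advanced DMEM/F-12, containing just 1% each of HEPES, GlutaMAX and penicillin/streptomycin. Complete PneumaCult-ALI plus 10 µM DAPT should then give dense beating in 6–10 days. The evidence is qualitative and labs disagree, so before dosing I will check the fraction beating against wells switched directly.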